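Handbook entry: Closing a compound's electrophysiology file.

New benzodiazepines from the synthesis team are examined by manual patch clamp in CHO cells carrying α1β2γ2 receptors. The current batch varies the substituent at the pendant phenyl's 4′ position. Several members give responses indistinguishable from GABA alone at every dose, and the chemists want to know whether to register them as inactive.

Retest each apparently inactive compound under flumazenil before registering it.

1. Record 1–3000 nM curves at EC10 GABA, with and without 3 µM flumazenil. Blocking classical-site enhancement can reveal inhibition that it was cancelling, especially in 4′-halogenated analogues.
2. Express the blocked curve relative to GABA plus flumazenil, using time-matched controls to discount rundown.
3. Look for a concentration-dependent decline whose plateau confidence interval excludes 1, using at least four independent experiments for reliability.
4. Describe that outcome as "consistent with opposing actions," because the mechanism remains unproven.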